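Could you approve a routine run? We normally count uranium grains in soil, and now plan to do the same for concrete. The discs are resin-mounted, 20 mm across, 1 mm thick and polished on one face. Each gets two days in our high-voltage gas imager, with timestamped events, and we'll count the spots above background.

Not quite yet, because you are defining a grain by appearance alone, which admits anything that looks similar. Software that sizes gel pores suffers likewise, taking trapped droplets for walls and reporting pores too small.

Your impostors would be surface air pockets, and they would raise the count. In resin sections over about 100 µm thick, they can give weak false spots, probably by electrical discharge. I suspect that voids in concrete do too, but that needs checking.

Spectra won't reliably tell you, and a void moves with its disc. Instead, plot every spot's counts in about 25 time bins from the start of the run. Grains should hold steady, pockets should climb for hours and then plateau, and dust or electronic discharges should fade. Add that screen and go ahead.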